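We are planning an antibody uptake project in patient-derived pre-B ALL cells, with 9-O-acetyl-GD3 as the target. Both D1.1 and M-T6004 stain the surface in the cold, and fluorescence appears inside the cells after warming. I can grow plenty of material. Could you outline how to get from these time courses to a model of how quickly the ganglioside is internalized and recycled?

First establish which molecules the antibodies bind. Both recognize glycans and detect numerous proteins in pre-B ALL extracts, including bands near 100 and 75 kDa, the larger containing sialylated nucleolin. Your curves could therefore combine lipid and protein trafficking in unknown proportions.

1. Make a lysate with 1% Triton X-100 at pH 7.4. Probe neighboring blot strips with each clone, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent that binds 9-O-acetyl sialic acid. This modification can remain on proteins through SDS-PAGE and transfer.

2. Capture O-acetylated material on Cancer antennarius lectin in buffer with 50 mM calcium chloride, then release it with 200 mM citrate. Compare input, flow-through and eluate. Expect many reactive proteins and much nucleolin to pass through, so do not call every band O-acetylated.

3. Add sialidase to the eluate. The 100 kDa band should vanish as nucleolin moves to about 75 kDa. An antibody-reactive doublet remaining there could mean resistant sialic acids or binding that does not need sialic acid. Clostridium perfringens sialidase favors α2,3 linkages and may be hindered by O-acetylation.

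4. Immunoprecipitate nucleolin and blot with each clone. This evidence exists for M-T6004, but the D1.1 assignment is indirect. Identify other bands by mass spectrometry.

5. Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of Fc reagent binding only with active enzyme demonstrates O-acetylation. Test the antibodies separately, because their dependence on it for protein binding is unestablished.

6. Confirm the ganglioside by thin-layer immuno-overlay or mass spectrometry of lipids prepared without alkali.

These expectations derive chiefly from one line, so rely on your own blots. If proteins react, describe your fitted rates as uptake and recycling of antibody-bound material. Finding the lipid in an extract does not show that it carried the antibody inside.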